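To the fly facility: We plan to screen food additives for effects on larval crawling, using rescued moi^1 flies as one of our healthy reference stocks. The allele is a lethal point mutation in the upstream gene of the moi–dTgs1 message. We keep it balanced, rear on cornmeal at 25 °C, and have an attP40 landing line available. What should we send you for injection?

Before you clone anything, notice that your mutation sits in something used to make two products. Damage to a shared part often reaches beyond the function on the label. Channel physiologists meet this when a mutation seems to remove a drug's binding site but also changes how the channel behaves without drug, so the lost response may have nothing to do with binding.

For you, the second casualty is dTgs1. A reference stock short of it would already move poorly, and a harmful additive could look mild by comparison.

Although nobody has established how, moi^1 cuts dTgs1 to about half, and larvae given only moi survive but contract less often. Send us the genomic fragment with both coding sequences intact, in their natural arrangement, behind a tubulin promoter. Once the stock is made, compare dTgs1 with wild type on replicated blots, normalized to a loading control. Then confirm that untreated larvae crawl like background-matched wild type before starting the screen.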